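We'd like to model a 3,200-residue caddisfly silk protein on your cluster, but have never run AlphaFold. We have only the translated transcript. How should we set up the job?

I'd run it in pieces with ColabFold. A caddisfly silk protein that size is probably heavy fibroin, whose repeats depend on phosphorylation, calcium and neighbouring chains for their structure, so a full-length model would tell you little.

First check that the translation has a signal peptide and reaches a stop codon, since repetitive transcripts often misassemble. Remove the signal peptide using SignalP and locate the repeats with a self dot plot. Then make a FASTA file containing each nonrepetitive end with about 50 flanking residues, plus a few 200 to 400 residue stretches of whole, unmasked repeats.

Run colabfold_batch input.fasta results --num-models 5 --num-recycle 3, requesting one GPU with at least 16 GB, eight CPUs, 32 GB of RAM and four hours. If the compute nodes lack internet access, run it first with --msa-only on a connected node. That step sends sequences to a public server, so use local databases if they're confidential.

Check the coverage plots, since ColabFold's default MMseqs2 search can leave repeats almost unaligned, making them come out as coil. If coverage is thin, search those pieces with Jackhmmer against UniRef90, small BFD and MGnify, and rerun with the merged A3M alignment as input.

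Trust regions with pLDDT above 70, and use the predicted aligned error plot to judge their relative placement. The repeats may still score low. Treat a fold that recurs across runs as a hypothesis to test, since AlphaFold can invent solenoids for repeats. If the ends also score poorly, add other caddisfly fibroins to the alignment.

AlphaFold 3 is better for testing repeats with phosphoserine and calcium. If you do need the whole chain, allow an 80 GB GPU and a day.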